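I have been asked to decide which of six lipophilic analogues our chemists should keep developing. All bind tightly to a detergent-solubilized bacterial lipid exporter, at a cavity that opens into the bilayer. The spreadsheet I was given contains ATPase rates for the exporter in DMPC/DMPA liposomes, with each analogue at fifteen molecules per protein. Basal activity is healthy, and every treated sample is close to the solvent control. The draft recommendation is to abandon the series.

I cannot reject anything yet, because good inhibitors could give these same rates. Compounds arriving through DMPC/DMPA can need around thirty times the dose that works in native-like lipids, perhaps because they penetrate poorly. Healthy basal activity does not exclude that. The factor rests on little evidence, so I will check our series directly. I will reconstitute in DMPC/DMPA and POPE/POPG (4:1) at equal lipid-to-protein ratios, titrate from equimolar to at least 300-fold with identical preincubation, and normalize to each mixture's solvent control. My recommendation will rest on low-dose inhibition in POPE/POPG.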